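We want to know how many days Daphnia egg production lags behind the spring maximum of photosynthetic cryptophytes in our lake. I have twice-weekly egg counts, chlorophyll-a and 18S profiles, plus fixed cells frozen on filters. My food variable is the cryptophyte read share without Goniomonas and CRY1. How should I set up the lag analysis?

First, replace your food variable with counts of cryptophytes that contain chloroplasts. Aplastidic cells seem to be classified alongside photosynthetic relatives even after your two exclusions. If they flourish before the algae, the reads will rise early and your lag will come out too long.

Hybridize filter sections with a general cryptophyte probe such as CryptoB, using signal-amplified fluorescence in situ hybridization (CARD-FISH), and add DAPI. Verify the probe's specificity, and process a known phototroph to make sure its chlorophyll signal survives. Record whether each positive cell shows chloroplast autofluorescence. For every date, calculate:

Plastidic cells per mL = (plastidic positive cells ÷ all DAPI-stained eukaryotes) × eukaryotes per mL.

Compare that curve's timing with chlorophyll-a, then correlate it with eggs per female at successive lags, allowing for shared seasonal trends. Keep aplastidic cells as a separate predictor, since Daphnia may eat them too.

The hidden cells' identity is inferred from limited evidence, and your counts will show whether they matter locally. Rescaling reads by a constant cannot help, because it leaves a misplaced peak on the same date.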